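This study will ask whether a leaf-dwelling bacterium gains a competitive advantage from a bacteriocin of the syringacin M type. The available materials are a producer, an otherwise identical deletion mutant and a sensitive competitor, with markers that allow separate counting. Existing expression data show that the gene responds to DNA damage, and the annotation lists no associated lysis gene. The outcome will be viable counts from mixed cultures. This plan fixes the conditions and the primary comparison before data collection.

The primary test will use established mixtures that have been dried and then regrown. DNA-damaging treatment alone risks a false negative, because extra expression achieves little if the protein cannot escape.

The competitor will be paired equally with each strain at OD600 0.01, and 5 µL aliquots will grow on paper discs for 16 hours at 28°C. The medium will be King's B under a 0.5% agar layer with 1 mM CaCl₂. Discs will then spend 4 hours off the agar at room temperature and about 33% relative humidity. Without rinsing, they will continue on fresh plates at 28°C to the 48-hour mark. Parallel discs will stay moist.

The endpoint is log10(competitor CFU with mutant / competitor CFU with producer). A positive value after regrowth, with moist discs near zero, will support drying-dependent antagonism.

Quality checks will require an approximately hundredfold producer loss across drying and matching recovery of producer and mutant. Because the approach has narrow support across strains, a null result will prompt an immunoblot for tagged bacteriocin in cell-free washes before we interpret it.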